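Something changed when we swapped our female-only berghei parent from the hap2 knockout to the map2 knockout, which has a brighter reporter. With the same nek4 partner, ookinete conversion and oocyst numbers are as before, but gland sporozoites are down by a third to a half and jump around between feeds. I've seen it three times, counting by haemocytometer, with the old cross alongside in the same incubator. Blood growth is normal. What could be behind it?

My best bet is the map2 deletion itself. Its established job is in male gamete formation, but the knockout can also pass poorly and erratically through the mosquito as the female parent, despite normal blood growth. Your nek4 partner supplies an intact copy to every oocyst, but half the meiotic products inherit the deletion. If those replicate or form sporozoites poorly, you'd get normal oocyst numbers and low gland counts. That mechanism is uncertain, but with three paired repeats the deficit looks real.

Next I'd suspect the reporter, because heavy expression or the insertion site could burden oocysts while sparing blood stages. The fix would be a different cassette or locus. Another possibility is a defect acquired during cloning or passage, which an earlier stock or independent clone should cure. Any of these could simply delay development, and dissecting while gland numbers are still climbing would explain the scatter.

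Go back to hap2 for experiments that depend on gland numbers, especially pooled screens. If you need the brightness, delete hap2 in a bright line you've already shown gives good gland counts, and freeze plenty of early stocks. Treat any screen hits from the map2 line as provisional. If each mutant carries one background and one target barcode, check the background's share of reads at each stage. It should stay near 50%, so a low or erratic share only in mosquitoes implicates the parent line.

On the next paired feed, compare oocyst size, the proportion sporulating and midgut sporozoites per oocyst around day 14, then count glands on days 18, 21 and 24. Use at least 20 mosquitoes per sample, split into several pools and dissected blind by one person, and record prevalence. If glands catch up, just harvest later. Small or unsporulated oocysts indicate poor production, whereas normal midgut yields with persistently low glands point to egress or invasion. Haemolymph counts separate those two, being low when egress fails.

To confirm the cause, feed the bright reporter parent with map2 intact, if you can get it, alongside the hap2 line's parent. A deficit there implicates the reporter or its background. If it's normal, cross an independent map2 knockout clone to nek4. Recovery points to your current clone, while the same deficit points to the deletion.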